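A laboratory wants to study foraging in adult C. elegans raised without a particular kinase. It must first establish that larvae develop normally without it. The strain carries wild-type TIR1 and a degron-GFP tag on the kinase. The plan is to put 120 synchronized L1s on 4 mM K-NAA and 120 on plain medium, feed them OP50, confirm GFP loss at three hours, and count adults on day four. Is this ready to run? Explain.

A good answer notices that the plan uses one of two available inducers, and treats a vanishing signal as proof that the choice is immaterial. A signal reports only what can be detected, where and when one looks. Two inducers can agree on it and still disagree on the biological outcome, so finding no effect with one says too little about the other.

That is true of the auxins K-NAA and IAA in worms. The same tagged strain can arrest at different stages on them, or arrest on just one, and GFP loss does not predict which will be more severe. The reason is unknown. This laboratory could wrongly declare the kinase dispensable for development, then attribute a foraging defect to its adult function when the animals had in fact developed abnormally. Merely counting adults would add to the risk, since worms that escape arrest can have malformed gonads.

The plan is ready once it tests each auxin separately. Add 4 mM IAA plates and their solvent control, which is 1% ethanol if the stock is 400 mM. Put both the kinase strain and its TIR1-only parent on all four media. Record stage and percent arrest daily through day four, inspect adult gonads, and check fluorescence in several tissues. Accept the negative only if the kinase is depleted and development is normal on both auxins.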